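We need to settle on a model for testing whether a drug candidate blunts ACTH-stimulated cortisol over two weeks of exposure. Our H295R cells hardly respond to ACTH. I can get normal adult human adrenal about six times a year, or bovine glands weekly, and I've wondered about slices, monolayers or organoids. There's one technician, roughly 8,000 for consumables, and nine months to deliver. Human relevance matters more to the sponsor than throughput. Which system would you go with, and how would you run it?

I'd use primary human adrenocortical monolayers, with bovine cells to work out the protocol. Monolayers can retain an ACTH response for two weeks and divide evenly across treatments. Slices tend to deteriorate within days. Human organoids are a realistic second choice, but their growth factors would strain your budget and the protocol is less established.

Spend the first two months on bovine cells, settling density, dosing and cryopreservation, but accept human glands from the start. You can expect only four or five, so aim for at least three successful donors and freeze spare cells.

Remove fat and medulla, mince, and digest with about 2 mg/mL collagenase plus DNase for 45 to 60 minutes. Seed roughly 50,000 cells per well in collagen-coated 48-well plates, in DMEM/F12 with ITS and 2 to 5% serum. Allow three days to recover and don't passage. Check that your spins aren't discarding buoyant, lipid-rich cells.

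Run vehicle and four drug concentrations spanning the expected free exposure, in triplicate, renewing every two days. On days 0, 7 and 14, wash and collect a basal sample, then challenge with ACTH(1-24) for matched periods of about four hours, keeping the drug present. Use a dose near the EC80, since saturating ACTH can hide competitive antagonism. Include metyrapone or osilodrostat as a positive control, parallel wells with 10 µM forskolin to distinguish receptor effects from downstream ones, and endpoint viability.

The main risk is a fading response, so require at least threefold stimulation in vehicle wells at day 14. If the pilot fails, try maintenance with 10 to 100 pM ACTH, then simple aggregates in low-attachment plates. If you need more human cells, expand them as floating organoids in medium with WNT3A, R-spondin1, EGF and FGFs. Skip Matrigel domes, where they tend to spread and be lost at passaging. Use them by passage three, after which growth slows, and apply the same ACTH test. If human supply fails, use bovine cells for the full course and confirm with short human experiments.

Allow about 3,000 for culture, 3,500 for assays and 1,500 in reserve. Analyse with donor as the replicate, and confirm key samples by LC-MS/MS, because accumulating precursors can cross-react in cortisol ELISAs.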